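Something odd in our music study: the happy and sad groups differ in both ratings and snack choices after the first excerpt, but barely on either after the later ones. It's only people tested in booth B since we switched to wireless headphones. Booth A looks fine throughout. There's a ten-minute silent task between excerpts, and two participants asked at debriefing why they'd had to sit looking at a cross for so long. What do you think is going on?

My best bet is that the wireless headphones go to sleep or disconnect during the ten-minute silence, so booth B hears the first excerpt and misses the later ones. Those two participants were probably staring at the cross while the music should have been playing.

1. Sit in booth B and run the real session through the second excerpt, with the full gap and without touching anything. A quick sound check would miss this.
2. If you hear nothing, look at the headphones and the computer's output device. Headphones that are off suggest auto-shutoff. If they're still connected, suspect computer power saving or the software losing its audio stream. A late start suggests slow waking.
3. If it plays properly, repeat at a typical end-of-day battery level, and ask those two participants how many excerpts they heard.

The simplest fix is going back to wired headphones, matching booth A. Otherwise, disable auto-off and power saving, then retest the full gap. Either way, add a brief question after each excerpt confirming that it was heard.

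Flag every booth B session since the switch, as the logs may show normal playback regardless. First-excerpt data should be usable. If the fault is confirmed, exclude the later blocks by booth and date, rather than by individual ratings, and report the analysis both ways.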